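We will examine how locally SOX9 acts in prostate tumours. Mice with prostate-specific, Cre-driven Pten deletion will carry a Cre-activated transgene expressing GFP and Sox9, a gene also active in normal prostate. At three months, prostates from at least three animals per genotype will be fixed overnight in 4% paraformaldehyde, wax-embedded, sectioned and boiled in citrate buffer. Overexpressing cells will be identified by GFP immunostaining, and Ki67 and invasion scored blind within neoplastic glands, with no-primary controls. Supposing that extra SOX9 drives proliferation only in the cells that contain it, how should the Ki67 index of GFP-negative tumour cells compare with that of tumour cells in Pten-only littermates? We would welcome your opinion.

I first wonder whether GFP really marks extra SOX9, given that the prostate already makes it. If the transgene added little, GFP-positive cells would show little effect. But we are supposing that the extra protein does drive proliferation, and mislabelling positive cells would not raise the index of cells that never activated the transgene. Comparing SOX9 staining between the two populations would confirm the excess.

The reverse error matters more: could overexpressing cells be scored as negative? Wax processing destroys much of GFP's fluorescence, but antibody detection after citrate retrieval normally works well. As a rough illustration, if baseline Ki67 is 10% and extra SOX9 doubles it, having one in ten apparently negative cells misclassified gives only 11%. About half would have to be misclassified to reach 15%, which seems unlikely with clear staining. Genuine negative tumour cells are plausible because Cre recombines the two loci independently and transgene expression can be mosaic.

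I therefore expect GFP-negative tumour cells to have about the same Ki67 index as tumour cells in Pten-only littermates, comparing matched lobes and lesion grades, while GFP-positive cells have a higher one. That pattern would support SOX9 acting within the cells that overexpress it.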